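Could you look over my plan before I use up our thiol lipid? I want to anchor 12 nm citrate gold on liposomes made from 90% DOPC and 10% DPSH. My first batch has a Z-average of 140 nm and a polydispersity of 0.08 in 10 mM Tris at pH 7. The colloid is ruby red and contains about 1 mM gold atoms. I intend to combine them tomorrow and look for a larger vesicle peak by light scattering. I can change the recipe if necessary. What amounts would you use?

Make the liposomes positive before they meet the gold, by extruding a new batch of DOPC, DOTAP and DPSH at 65:25:10 by mass. The phosphate on DPSH leaves your current batch negative, and in such dilute buffer it will repel citrate gold before any Au–S bonds can form. Check both batches by zeta potential in your Tris, expecting roughly −35 mV for the old one and close to +40 mV for the new.

Pipette 100 µL of the new liposomes at 3 mg/mL into 220 µL of stirring colloid, and give them two hours at room temperature. From that starting ratio, find the most gold they tolerate without clumping.

A larger fitted vesicle peak can appear without binding. Instead, compare with each component alone and look for a Z-average gain of about 15–45 nm, no extra peaks, and polydispersity no higher than about 0.2. The zeta potential should drop, and the liposome-subtracted plasmon peak should move about 10 nm redward. Include a batch without DPSH, because DOTAP alone can hold gold.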